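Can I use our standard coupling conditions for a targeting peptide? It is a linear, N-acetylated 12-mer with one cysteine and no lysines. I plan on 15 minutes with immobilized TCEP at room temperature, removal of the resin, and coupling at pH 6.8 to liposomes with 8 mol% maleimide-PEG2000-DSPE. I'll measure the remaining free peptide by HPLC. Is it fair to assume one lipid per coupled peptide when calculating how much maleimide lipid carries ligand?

The free peptide peak shrinks because the thiol adds to a maleimide, giving a lipid conjugate that elutes elsewhere. Converting that loss into occupied lipid requires knowing how many attachment sites each peptide has.

That number can be uncertain with a cysteine-tagged nanobody. A quarter of an hour in TCEP at room temperature, followed by 8 mol% maleimide liposomes, can give a heavier conjugate than intended, presumably because an internal disulfide opens and supplies two further thiols. Shorter or ice-cold reduction lessens that product.

Your peptide has a single cysteine, so it has no internal disulfide to open. Its capped N-terminus and lack of lysines also leave no primary amines to compete. TCEP simply turns any peptide dimer back into monomers with one site apiece.

Use a peptide calibration curve, and include maleimide-free liposomes as a control for adsorption and reoxidation. Subtract the free peptide left in the reaction from that left in the control. Count one occupied lipid for each peptide coupled, and keep your standard conditions.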